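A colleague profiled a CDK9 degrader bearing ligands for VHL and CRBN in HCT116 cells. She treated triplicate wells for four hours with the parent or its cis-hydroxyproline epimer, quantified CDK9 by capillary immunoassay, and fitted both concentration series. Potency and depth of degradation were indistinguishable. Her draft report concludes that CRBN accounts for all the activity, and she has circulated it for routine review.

The measurements may be sound, but the conclusion requires equal intracellular exposure, which was never tested. A single inverted stereocenter can increase permeability or retention. More epimer acting through CRBN could then equal a parent that relies heavily on VHL. The report should say that these data cannot assign the contribution.

The essential revision is to give the parent itself to wild-type and matched VHL-knockout HCT116 cells, varying both dose and time. Only unchanged potency together with an unchanged maximal rate would justify saying that VHL brings no detectable benefit here. A second clone would guard against clonal artifacts. If knockouts are unavailable, she can pretreat with 20 µM VH298, after showing that this stops a VHL-only degrader.

She should also compare CRBN tracer displacement in living and lysed cells, on either side of four hours. Similar lysate IC50 values with a reduced live-to-lysed IC50 ratio for the epimer would support an exposure advantage. How often epimers have that advantage is unknown, which is why her pair needs testing.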